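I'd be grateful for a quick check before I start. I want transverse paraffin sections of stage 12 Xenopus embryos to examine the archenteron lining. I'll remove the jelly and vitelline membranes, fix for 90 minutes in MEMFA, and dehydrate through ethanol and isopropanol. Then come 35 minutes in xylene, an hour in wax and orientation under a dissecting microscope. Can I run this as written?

The usual concern is that the embryo's coats will hinder the reagents, but you are removing them. What remains is the assumption that a small object equilibrates quickly all the way through. A crowded interior can be a barrier in itself, so stripping the surface doesn't guarantee that one solvent will displace another on time.

At stage 12 the archenteron lies against a mass of yolky endoderm. The likely, though unproven, difficulty is that 35 minutes leaves alcohol in that mass, and wax can't follow. You could lose the floor of the very cavity that you want to examine.

I would therefore change the xylene step to 12–16 hours. You will have been taught that this makes tissue brittle, but for early Xenopus embryos the reported experience is better sectioning, and yolk is a reason to clear for longer. After 24 hours in 70% ethanol, start the absolute ethanol in the late afternoon, allow an hour, and follow with an hour of isopropanol. Leave the embryos in pure xylene at room temperature until morning. Infiltrate for one hour at 65°C, embed, and try a spare embryo first.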